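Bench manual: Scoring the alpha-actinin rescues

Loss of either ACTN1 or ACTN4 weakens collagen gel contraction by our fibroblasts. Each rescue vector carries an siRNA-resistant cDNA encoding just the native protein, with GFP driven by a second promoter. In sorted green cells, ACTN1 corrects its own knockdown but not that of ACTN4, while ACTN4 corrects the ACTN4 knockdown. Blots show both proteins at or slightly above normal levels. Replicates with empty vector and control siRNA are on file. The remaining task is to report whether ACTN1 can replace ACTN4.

A rescue experiment reports on the exact protein that the cells were given. When that protein is a fluorescent fusion, it may correct its own depletion yet be too hindered to replace a relative, and the failure must be retested without the tag. Here GFP comes from its own promoter and nothing is attached to ACTN1, so score the existing data as usual.

1. Express contraction relative to control cells within each experiment, because gels vary between batches.
2. Compare each rescue with both the empty-vector knockdown and the control, using independent experiments as replicates. The two comparisons distinguish absent, partial and complete recovery.
3. Present the blot and the ACTN1 self-rescue beside the negative result. They show that active protein was present in adequate amounts.
4. Show the rescue by ACTN4, since it establishes that the defect can be reversed.
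5. Report evidence for an ACTN4-specific function in gel contraction at these expression levels. Keep the claim to this direction and readout, because the reverse substitution or another assay could behave differently.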